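I keep meeting one idea in my reading: an addition looks weak when its equivalent is already there.

In bacterial screens for manganese dependence, a trace of iron can let sensitive mutants grow normally, possibly because many enzymes will use either metal. Supplying manganese then shows no benefit, and the gene is missed.

Human UDP-glucose dehydrogenase made in E. coli holds on to a bacterial metabolite resembling its natural inhibitor, even through dialysis. Its sluggish start looks intrinsic until a borate wash removes the passenger. Neither baseline is as empty as it seems.

That brings me to my own job.

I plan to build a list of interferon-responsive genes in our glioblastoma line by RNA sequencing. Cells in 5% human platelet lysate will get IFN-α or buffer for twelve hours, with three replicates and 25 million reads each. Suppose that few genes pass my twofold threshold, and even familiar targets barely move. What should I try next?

I would be subtracting a control raised in an extract whose activities I haven't measured. Whatever that extract has already switched on will tend to vanish from the difference. Lysate could be my iron, leaving real targets off the list however deeply I sequence. Like the enzyme, the cells may also carry their history with them, though I know of no quick wash for that.

Platelet lysate can activate IRF3, IFN-β and MxA in glioblastoma cells, and signalling persists at 2.5%, so dilution won't do. I'll move to 10% fetal bovine serum, guessing at two or three passages. I'll compare resting phospho-STAT1, IFN-β and MxA with a parallel lysate culture, all relative to serum. I'll sequence again once the serum baseline stays low and added interferon clearly raises MxA.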